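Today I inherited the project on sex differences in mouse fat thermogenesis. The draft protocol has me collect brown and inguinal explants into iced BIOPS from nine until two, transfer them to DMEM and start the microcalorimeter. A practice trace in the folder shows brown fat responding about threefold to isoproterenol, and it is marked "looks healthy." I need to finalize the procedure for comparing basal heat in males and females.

That threefold response does not prove the baseline survived. Iced BIOPS can halve brown fat's resting heat, even after rewarming, while leaving stimulated heat intact, so the ratio may be large because its denominator shrank. I am replacing the ice bucket with nutrient-containing DMEM at 37 °C from the moment of excision. My five hours fit within the six that both depots tolerate without detectable loss. Since a small loss has not been ruled out, I will also compare absolute basal heat per gram in held and fresh pieces, matched for sex and depot.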